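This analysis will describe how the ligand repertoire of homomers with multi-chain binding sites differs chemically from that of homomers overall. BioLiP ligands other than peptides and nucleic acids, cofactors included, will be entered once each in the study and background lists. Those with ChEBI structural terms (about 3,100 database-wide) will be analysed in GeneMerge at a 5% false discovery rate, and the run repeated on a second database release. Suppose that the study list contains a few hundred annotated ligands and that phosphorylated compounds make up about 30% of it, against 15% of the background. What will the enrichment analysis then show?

Following a ligand from structure to p-value, the first losses are peptides, nucleic acids and compounds without ChEBI terms. The same filters apply to both lists, so they simply limit your description to annotated small molecules.

Each remaining ligand is then entered once, which leaves its frequency behind. This matters for the worry that cofactors drive everything: FAD in hundreds of structures contributes just one entry. With, say, 300 study ligands, you would observe 90 phosphorylated compounds against 45 expected. Distinct cofactors and their variants could supply part of that excess, but they would need to supply dozens of extra entries to explain it all. Even then, they belong to the repertoire you set out to describe. A run without them would show where the signal comes from.

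Collapsing the lists also favours widespread ligands, since a compound found in many proteins is more likely to enter any subset than a one-off inhibitor. This could contribute appreciably to the excess. It leaves the description of the lists correct, although attributing the difference to multi-chain architecture would require comparison with equally sized random sets of homomers.

Finally, GeneMerge compares term counts with a hypergeometric expectation. The standard deviation in this example is roughly six, so an excess of 45 is over seven standard deviations. That comfortably survives correction for even thousands of terms. Each compound also feeds several nested terms, so one chemical trend will appear repeatedly.

You should see a highly significant, roughly twofold enrichment of phosphorylated compounds, well within the 5% false discovery rate. Expect a cluster of overlapping phosphate and organophosphorus terms, probably with nucleotide-related ones, and report these as one theme. The second release should give much the same result, though its largely shared contents make it a check of stability rather than independent confirmation.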